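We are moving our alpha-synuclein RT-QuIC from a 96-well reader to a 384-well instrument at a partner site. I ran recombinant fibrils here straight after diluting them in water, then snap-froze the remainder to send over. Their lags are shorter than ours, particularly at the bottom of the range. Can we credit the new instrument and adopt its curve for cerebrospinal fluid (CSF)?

Water-diluted fibrils can seed markedly sooner after one freeze-thaw, and sooner again after five, with the lowest concentrations moving most. Those in CSF appear stable. Your shipment could therefore explain the difference, although evidence across preparations is sparse.

Send single-use concentrate instead, and have both sites run fresh and once-frozen dilutions together. Judge the instruments on the fresh ones. For specimens, calibrate in seed-negative CSF. Since that fluid helps seeding in some laboratories and hinders it elsewhere, each site should spike several donors' CSF equally, beside water, and consider between-donor quantities rough estimates.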